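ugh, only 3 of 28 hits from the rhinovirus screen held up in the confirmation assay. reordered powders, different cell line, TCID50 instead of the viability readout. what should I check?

Check the cell line and assay change first, by running the original screening stocks and new powders side by side in both assays. Three of 28 is not unusual for primary hits, but with three things changed at once, you may have lost some real ones.

I'd consider these causes, in this order:

- The original hits were weak or false positives. Partial protection can look convincing by viability yet fall within the roughly half-log noise of TCID50. Review plate positions and replicates, and test compounds on uninfected cells and in cell-free wells for signal interference. Reproducible protection without a titer drop suggests cytoprotection or a modest antiviral effect.
- The confirmation conditions hide activity. A higher MOI or late harvest lets treated cultures catch up, so match the screen's virus strain, serum, pretreatment and temperature, usually 33 to 35 °C. Harvest while control titers are still rising, often at 24 to 48 hours.
- The activity depends on the cell line. Host targets, efflux and metabolism differ, so measure virus yield in the original line as well.
- The materials differ. If only the old stock works, check both by LC-MS for identity and purity, since a degradation product or metal contaminant may be responsible. Also check salt corrections and whether the powder dissolved.

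To keep it manageable, start with the original viability assay on all 28 from both sources, using eight threefold dilutions from about 30 µM with matched DMSO and uninfected toxicity plates. Freeze supernatants from a parallel plate, then titrate only the compounds that repeat, in both lines. Include rupintrivir throughout, because a weak response to it would point to the assay.

Drop anything that fails with fresh powder in the original assay. Meanwhile, advance your three survivors, looking for at least a log reduction well below toxic concentrations, then test other rhinovirus types and primary airway cells.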